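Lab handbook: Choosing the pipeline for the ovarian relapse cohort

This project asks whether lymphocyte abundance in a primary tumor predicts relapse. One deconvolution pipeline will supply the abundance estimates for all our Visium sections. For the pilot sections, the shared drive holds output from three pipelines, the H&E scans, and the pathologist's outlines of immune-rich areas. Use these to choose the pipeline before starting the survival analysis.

1. Treat unmarked spots as unverified. Outlines can omit whole dense infiltrates, penalizing pipelines that find them.
2. Pool high-scoring unmarked spots from every pipeline, so none is favored.
3. Add equally many random spots, plus outlined ones, as references.
4. Have a second pathologist grade shuffled crops from 1 to 3 for infiltration, blinded so predictions cannot sway them.
5. Compare groups before choosing. Candidates grading above random spots and like outlined ones indicate omissions, so correct the reviewed spots and rescore. If the ranking changes, the choice remains open.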